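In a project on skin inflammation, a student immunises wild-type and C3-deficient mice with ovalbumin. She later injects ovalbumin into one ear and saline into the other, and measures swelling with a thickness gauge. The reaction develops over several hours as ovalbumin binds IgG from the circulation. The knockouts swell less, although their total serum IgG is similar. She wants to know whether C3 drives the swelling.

Question 1. Why can she not yet credit C3 with the swelling?

Answer. Each mouse builds the complexes from its own antibodies. Lacking C3 throughout immunisation can change those antibodies, which might explain the entire difference. Similar total IgG can conceal different subclasses and different amounts of ovalbumin-specific antibody. So far, she knows only that this strain swells less.

Question 2. What experiment separates the explanations?

Answer. She should give unimmunised mice of both genotypes the same dose from one batch of polyclonal anti-ovalbumin IgG, choosing the dose in a pilot. After confirming comparable serum levels, she challenges as before. For each mouse, she subtracts the thickness increase in the saline ear from that in the ovalbumin ear, then estimates the genotype gap with a confidence interval. Mice given no antibody control for irritation by ovalbumin itself.

Question 3. How should she read the outcome?

Answer. A remaining gap makes a direct role more plausible, and acute complement depletion in wild-types can check it. A closed gap means C3 is not required under these conditions. Plentiful antibody could mask a smaller contribution, which a submaximal challenge may reveal. To claim that the knockouts' original antibodies differed, she must measure them.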